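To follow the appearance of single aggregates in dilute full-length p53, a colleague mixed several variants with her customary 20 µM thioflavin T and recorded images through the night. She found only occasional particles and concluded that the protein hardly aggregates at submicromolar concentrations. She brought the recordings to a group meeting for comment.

Her conclusion is premature, because the dye may have prevented the aggregation she hoped to see. Thioflavin T can inhibit assembling p53 even at 10 µM, while 1 µM reveals single aggregates and leaves their formation largely unchanged. She should rerun at 1 µM, alongside reactions with none and with lower and higher doses. After matching their final dye concentrations, she should compare particle counts, sizes and brightness. The right dose is the lowest that she can follow live and that agrees with the undyed incubation, regardless of molar excess.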